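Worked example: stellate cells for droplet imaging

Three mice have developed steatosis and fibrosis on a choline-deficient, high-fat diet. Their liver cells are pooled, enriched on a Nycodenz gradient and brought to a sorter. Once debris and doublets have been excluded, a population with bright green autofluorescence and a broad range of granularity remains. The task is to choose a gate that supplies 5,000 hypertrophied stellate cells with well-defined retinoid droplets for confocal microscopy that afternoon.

Collect the green-bright cells of medium side scatter, and exclude those above. The uppermost events look richest in droplets, but most arrive opaque and diffusely fluorescent, while still passing a fluorescence purity check. Separate the bands on a linear scatter axis, ideally using the 561 nm laser. Because this boundary has had little testing, sort samples of both bands, inspect them microscopically, and cap the gate where opaque cells prevail. Only around half of the medium band will be intact, so allow 10,000–15,000 events before handling losses.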